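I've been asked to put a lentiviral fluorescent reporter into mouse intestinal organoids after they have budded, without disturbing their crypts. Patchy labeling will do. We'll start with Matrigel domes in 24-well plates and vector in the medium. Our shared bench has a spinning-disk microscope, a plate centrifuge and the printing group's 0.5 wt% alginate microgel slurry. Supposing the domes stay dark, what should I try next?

My instinct would be to rule out every gel containing Matrigel. But that judges a mixture by one component, and what gets through a mixture can differ sharply from what gets through its parts. Handbook pore sizes are no safer when they describe another form of the material.

So dark domes, plus bulk alginate's tight mesh, could wrongly persuade me that the crypts must be broken up. With breast cancer organoids, equal parts Matrigel and this slurry give nearly 90% positive organoids after setting, probably through better vector access. For intestine, that is only grounds for a pilot.

I'll mix packed slurry 1:1 with Matrigel at 4 °C, seed near the surface, and set it at 37 °C for 5–10 minutes. Once buds form, I'll add vector, with pure Matrigel, suspension-transduced and vector-free controls alongside. If the benefit carries over, the composite should clearly beat the domes within a few days. I won't move to 1 wt% microgels or 2:1 slurry, because both make crypts shorter and wider.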